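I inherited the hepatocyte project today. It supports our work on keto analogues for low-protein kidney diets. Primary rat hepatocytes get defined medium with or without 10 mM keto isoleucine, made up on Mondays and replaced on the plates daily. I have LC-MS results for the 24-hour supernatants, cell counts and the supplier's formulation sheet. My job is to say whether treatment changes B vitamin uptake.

I need starting concentrations, and the sheet only tells me what went into the base. Keto isoleucine can deplete riboflavin with no cells present. At this dose I could be missing more than half, and I would be calling all of it hepatocyte uptake. That is a loose expectation from CHO medium, so I have to check ours.

Could steady thiamine vouch for the bottles? No, it holds its level even though it forms some adducts when warm.

I'll remake both media and measure riboflavin by standard addition, which accounts for any signal suppression by the additive. I'll sample on Monday and through the week, and run cell-free wells for 24 hours alongside fresh cultures.

For each condition, I'll take its measured starting concentration, subtract the final concentration and the cell-free loss, multiply by well volume, and divide by cell number and time.

If the bottles match throughout, the preparation can stay. Otherwise I'll add wells with riboflavin restored, verify the level, and see whether the treatment effect survives. Until then, the old results are provisional.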